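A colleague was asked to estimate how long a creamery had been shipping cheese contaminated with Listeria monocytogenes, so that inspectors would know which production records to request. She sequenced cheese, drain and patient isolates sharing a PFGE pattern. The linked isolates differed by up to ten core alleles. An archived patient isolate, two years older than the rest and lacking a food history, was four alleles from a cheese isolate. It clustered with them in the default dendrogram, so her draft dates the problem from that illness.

Most people would accept a four-allele match, as she did, but those two extra years depend on membership that she has not established. One lineage can reach unconnected producers, so an outsider may be closer to some outbreak isolates than they are to one another. A cutoff admits it. So can UPGMA, a common dendrogram default, because it assumes equal evolutionary rates and joins the closest groups first.

She should add unrelated PFGE matches and an outgroup, then build a neighbor-joining tree, which allows unequal rates. The input should be assembly-based calls, alone or combined with assembly-free calls, with missing loci ignored pairwise. Assembly-free core calls alone can still misplace an outsider. After rooting on the outgroup, she should ask whether the archived isolate falls within the clade of creamery isolates and linked cases.

That tree can also err, so she must confirm with whole-genome MLST or SNPs and seek exposure records. If the isolate falls outside, the timeline should start from the earliest confirmed member.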